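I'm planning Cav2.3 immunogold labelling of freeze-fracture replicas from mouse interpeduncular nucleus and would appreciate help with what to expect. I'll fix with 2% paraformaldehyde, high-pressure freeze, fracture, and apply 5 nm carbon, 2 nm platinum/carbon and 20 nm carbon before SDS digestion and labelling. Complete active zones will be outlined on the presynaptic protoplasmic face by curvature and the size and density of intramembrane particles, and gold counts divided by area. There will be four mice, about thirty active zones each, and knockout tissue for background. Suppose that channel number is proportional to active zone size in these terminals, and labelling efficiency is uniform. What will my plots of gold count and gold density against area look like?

Let's start with what the method relies on. Replica labelling of active zones was largely worked out on conventional synapses, such as those in cerebellum and hippocampus, where a compact, slightly concave patch with distinctive particles marks the release site. It needs that patch to be recognisable and small enough to be exposed whole. Habenular terminals in the interpeduncular nucleus have unusual features, including crest synapses and reliance on Cav2.3, but they still form ordinary membrane specialisations, and their cytoplasmic channel epitopes should be accessible on the protoplasmic face.

Could we nevertheless draw the borders wrongly? The initial carbon layer softens particle relief, and we have no molecular marker. If every outline included 20% extra empty membrane, density would fall by about 17%, but the plots would keep their shapes. To create a convincing trend, the error would have to vary substantially with size. A rim error of 10 nm on radii of 100 to 200 nm changes area by roughly 20% to 10%, which gives only a slight tilt against a fourfold range of areas. Co-labelling a subset for RIM would check the absolute scale.

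We might also lose large, curved zones by requiring complete profiles. That shortens the horizontal axis, but under your assumptions the remaining zones still follow the same line.

So we expect gold count to rise linearly with area, passing near the origin, with a slope equal to channel density times gold yield per channel. Gold density against area should be an approximately horizontal cloud centred on that same value, with knockout background lying well below it. Counts will scatter more in absolute terms in large zones, while density will scatter most in small ones: roughly 45% for five particles versus 22% for twenty, from counting noise alone.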